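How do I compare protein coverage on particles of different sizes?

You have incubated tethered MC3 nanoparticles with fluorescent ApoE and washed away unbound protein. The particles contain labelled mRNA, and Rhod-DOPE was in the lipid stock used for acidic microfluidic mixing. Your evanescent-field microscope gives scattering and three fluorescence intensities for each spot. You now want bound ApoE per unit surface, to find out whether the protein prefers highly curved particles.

Simply dividing ApoE by rhodamine can invent a preference for curvature, making particles of half the radius look twice as densely coated. Evenly bound protein grows as r², whereas premixed Rhod-DOPE should be expected to grow as r³. The negatively charged label is probably swept into the core with the mRNA while MC3 is protonated. The quotient then measures protein per volume.

Establish the right denominator, preferably on particles not yet exposed to protein.

1. Measure scattering through a 0–30% iodixanol series, scale it to silica beads of known size, and fit radius and refractive index using the Rayleigh–Gans–Debye model. Keep only good fits within the range where scattering increases with radius.
2. Compensate all signals, including scattering, for the fading excitation field. For fluorescence, divide by the mean of exp(−z/d), where z is height and d is the intensity decay length. Average over the surface for ApoE and over the volume for interior labels.
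3. Handle particles without mRNA separately.
4. Find the log–log slopes against radius for mRNA (a) and rhodamine (b). Values near 3 mean volume, and values near 2 mean area. A cargo-free shell of thickness t may lift a to 3r/(r−t).
5. Evaluate (r₂/r₁)^(a−b). It should be near one if mRNA and dye scale together. Cross-check with log rhodamine against log mRNA, where uniform loading yields a slope of 1 for a volume label and 2/3 for a surface label.
6. Verify that a batch with labelled PEG-lipid gives a radius exponent near 2.
7. Calculate coverage as ApoE/(4πr²). Where only brightness is available, use ApoE/rhodamine^(2/b) for relative coverage, which normally means a power of 2/3.

Be wary of faint remaining declines, because dividing by a power of a noisy radius creates them. Volume scaling is supported only for MC3 formulations with median radii around 70–80 nm, and the core explanation is inferred. Measure b afresh if you change the lipid or dye, or label after formulation.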